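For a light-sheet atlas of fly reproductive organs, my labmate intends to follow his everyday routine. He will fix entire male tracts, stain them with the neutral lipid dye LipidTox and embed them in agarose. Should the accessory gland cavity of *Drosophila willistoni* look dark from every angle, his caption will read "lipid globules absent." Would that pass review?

That caption would mislead. This species has globules that LipidTox reveals in punctured glands but largely misses in intact ones, and rotating a specimen leaves it intact.

He should puncture spare glands and stain them together with a known positive, such as *D. melanogaster*, checking by bright-field that the secretion stays inside. If they are dark too, he should test further opened glands with a second dye, LysoTracker Deep Red. Have him write "unknown" meanwhile, and replace it with "present" once opened glands show LipidTox-stained globules.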